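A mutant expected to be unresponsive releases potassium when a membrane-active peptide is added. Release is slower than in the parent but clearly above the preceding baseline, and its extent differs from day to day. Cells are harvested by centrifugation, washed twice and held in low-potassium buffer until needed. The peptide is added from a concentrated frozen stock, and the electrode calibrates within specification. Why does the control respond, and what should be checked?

My best bet is that washing and holding have weakened the cells, letting the peptide bypass whatever protects the mutant. Centrifugation, resuspension and starvation can all stress the envelope, especially in buffer lacking magnesium, and a variable wait would explain the variable extent.

Test this by splitting one culture. Assay half immediately after one gentle wash, at about 3,000 g and room temperature without vortexing, and treat the other half as usual. Run each early and late in the session, with a no-addition trace of equal length to measure spontaneous leakage. If the response grows with handling or time, prepare small fresh batches at a fixed growth stage and standardise the wait. Glucose at 0.2% and about 1 mM magnesium usually help, but recheck the parent because magnesium can inhibit cationic peptides.

The next possibility is too high a dose. Many membrane-active peptides act without their receptor at high concentrations, so the mutant may simply be less sensitive. Titrate both strains in threefold steps at matched cell density, and work where the parent responds and the mutant doesn't. Use single-use aliquots and mix quickly to avoid a local excess.

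Third, the stock may contribute solvent, detergent or potassium, none of which calibration would reveal. Add matched vehicle to cells, and peptide to cell-free buffer. Potassium in the stock gives an immediate step, so it is a poor fit for gradual release. If either control responds, desalt the peptide or reduce the solvent. These two runs take minutes, so do them first.

End every trace by lysing the cells, and compare baseline-corrected initial rates as a fraction of total potassium. Stored cells lose potassium, which alone can change the apparent extent.

If fresh cells still respond at low doses with clean controls, restreak and verify the mutant, then plate samples before and after treatment. Matching loss of viability would indicate real residual sensitivity, while survival would suggest a transient leak. Also ask why the mutant was expected to be unresponsive, since resistance in a growth assay doesn't guarantee a flat trace. If the deletion only cuts the precursor supply for a receptor sugar, some receptor may remain, so compare it with a mutant lacking the transferase that attaches that sugar.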